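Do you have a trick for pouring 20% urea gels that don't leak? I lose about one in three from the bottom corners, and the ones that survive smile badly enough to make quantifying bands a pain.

The most dependable trick is to pour a plug. Take 1 to 2 ml of gel mix, add about 10 µl of 10% APS and 5 µl of TEMED per ml, and immediately run it down the inside edges so that it seals the bottom and both corners. Once it has set, in a minute or two, pour the main gel with about 5 µl of APS and 0.5 to 1 µl of TEMED per ml.

Corner leaks usually mean that the plates and spacers aren't flush, so square them on a flat bench before clamping, and put the clips directly over the spacers. If you use a bottom spacer, butt it tightly against the sides and seal the joints with molten 1% agarose. If the same set always leaks, look for a chipped corner or flattened gasket. Large gels leak much less if you leave them almost horizontal to set.

The smiling is most likely uneven heating, with the centre running hotter and faster than the edges. Clamp an aluminium plate about 3 mm thick against the glass, clear of the buffer, or fill the outer tank if it's a submerged mini gel. Pre-run for 30 minutes and use constant power, aiming for 45 to 50 °C on the glass. That often takes 15 to 25 W for a 20 cm gel, depending on thickness. If it still smiles, drop the power by a third and check for buffer seeping past the spacers.

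If each band is curved within its own lane, look to the wells and samples instead. Flush out the urea with a syringe immediately before loading, keep volumes small, and match the salt across samples. Skip the outer two lanes on each side and fill empty wells with loading buffer.

For the gels you already have, draw a separate box around each band and quantify it as a fraction of its lane total, which tolerates a smile quite well.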